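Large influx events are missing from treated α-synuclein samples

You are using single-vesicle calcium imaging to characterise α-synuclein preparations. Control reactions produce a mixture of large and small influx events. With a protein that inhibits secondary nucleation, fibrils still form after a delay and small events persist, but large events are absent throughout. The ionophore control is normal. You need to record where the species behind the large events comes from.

Test origin independently of that inhibitor, because it may be neutralising primary oligomers while only partly reducing secondary ones. Count each event size separately. Large events are probably primary if they rise well before fibril mass, become scarce when about 2% seeds remove the lag, and survive a chemically unrelated secondary-nucleation inhibitor. The reverse pattern supports secondary formation. Unless the tests agree, record "activity abolished, origin unresolved." This behaviour is known from Aβ42, so check it for α-synuclein by adding your inhibitor to preformed aggregates and looking for lost activity.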